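Dear Student,

The first tinge of brown in a flask of pyomelanin-making bacteria is the moment to look for the pigment's precursor, homogentisate. By the time the broth is dark, it can be almost gone, probably because it oxidises and the products go on polymerising. Someone who waits for a convincing colour may assign the wrong pathway.

The general point is that an intermediate state can be most plentiful well before the visible outcome is complete. Now to your plan.

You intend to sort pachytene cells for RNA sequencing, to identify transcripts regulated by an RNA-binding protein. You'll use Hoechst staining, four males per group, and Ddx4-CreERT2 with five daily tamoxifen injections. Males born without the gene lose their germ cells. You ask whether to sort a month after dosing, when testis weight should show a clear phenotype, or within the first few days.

You too need an intermediate, and waiting for the obvious outcome allows it to be used up. The shrunken testis is your dark broth, and the living, protein-free spermatocyte is your precursor. There is one difference: your sorter will still find pachytene cells, but they may largely be ones that escaped deletion. Their ordinary transcripts would hide the real targets, so you must check what you have sorted.

Choose the early collection. The protein can go within days even though these cells don't divide, and deficient cells may then die with none coming up behind them. Pilot days 0, 2 and 4 after the last injection, counting pachytene cells per tubule against tamoxifen-treated controls. Sort at the first point when most lack the protein and numbers are nearly intact, and stain an aliquot from every mouse to verify depletion.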